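For twenty-four hours, rhinoceros stem cells sit in a medium containing the growth factor BMP4. Then they move to a second stage, where some become germ-cell precursors best with no more of it. Possibly that first day was enough, so the "zero" dish is no negative control.

Now take a trimmed-down enzyme that unwinds DNA. Give it no ATP and it works anyway, probably on nucleotide retained during purification. Dialyse it further, and it needs ATP again. In each case, the zero records only what we pipetted at the last step.

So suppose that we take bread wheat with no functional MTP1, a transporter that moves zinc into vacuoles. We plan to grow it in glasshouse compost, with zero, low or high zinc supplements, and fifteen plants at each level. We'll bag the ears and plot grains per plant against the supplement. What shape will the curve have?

Look at our zero. If the system gets the input by another route, the axis starts partway through the response, or beyond its end. Compost is that route, like the first medium or the enzyme's cargo, except that it goes on delivering. We should suspect a flattened curve, and a false verdict that zinc is unimportant.

For this wheat, we know that the line lies flat at no grain. Unsupplemented compost provides enough zinc to sterilise both the male and the female organs. Try soil with half as much, and you still get no selfed seed.

To see the curve fall, we must start much lower. Wash the young roots clean, transplant into equal parts sand and perlite, and feed three times weekly with 0.005 µM zinc in an otherwise complete solution. Fertility returns, and from there we pilot increasing doses.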